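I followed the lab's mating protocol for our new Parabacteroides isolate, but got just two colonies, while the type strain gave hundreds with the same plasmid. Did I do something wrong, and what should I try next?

You probably did nothing wrong. Hundreds of colonies with the type strain show that the donor, plasmid and protocol work, and fresh isolates often accept DNA far less readily. The likeliest reason is restriction or another defence system. After that, I would suspect that the isolate survives the mating or selection poorly, particularly if you mate in air, or that the plasmid replicates or integrates badly in it.

Start with your two colonies, because one correct clone may be all you need. Restreak them twice on selection, test for the plasmid by PCR with the parent as a negative control, and confirm their identity by 16S sequencing. Check that they do not grow aerobically, since lingering donor can give a positive PCR. Freeze any that pass.

For the next attempt, run the type strain alongside and use about ten times more cells. Harvest the recipient early, around OD600 0.1 to 0.3, wash the antibiotic out of the donor, and try donor to recipient ratios of 1:1 and 10:1. Spot dense mixtures on nonselective blood or supplemented BHI agar for 16 to 24 hours at 37 °C, with one set in air and one anaerobic. Plate everything, and include a control without donor to reveal spontaneous resistance.

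Also count recipients after mating, on plates containing only the donor counterselection. Low counts mean a survival problem, so use whichever mating condition preserves them and check that the isolate tolerates the counterselecting drug. Good counts with few transconjugants point to defence or plasmid compatibility. Try a different backbone, such as an integrating pNBU2 vector in place of a replicating one, or the reverse. It is also worth using the lowest selective antibiotic concentration that cleanly stops the parent and incubating for five days.

If yields stay low, briefly stressing the recipient before mating sometimes helps, though the useful stress differs between organisms and may do nothing for Parabacteroides. Compare untreated cells with cells given 15 minutes at 42 °C or in 12% ethanol (washed out before adding donor). Judge by total transconjugants, since either treatment can kill recipients.

If you need library-scale numbers and these changes fall short, get the genome and methylation motifs by long-read sequencing, then remove those sites from the plasmid or methylate them in the donor.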